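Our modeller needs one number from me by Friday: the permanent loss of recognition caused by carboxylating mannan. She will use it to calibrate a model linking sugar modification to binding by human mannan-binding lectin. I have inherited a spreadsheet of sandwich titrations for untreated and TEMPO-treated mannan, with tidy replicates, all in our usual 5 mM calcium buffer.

If I send this gap, her model may count a reversible buffer effect as permanent damage. Although calcium already dwarfs the carboxylates, 30 mM or more can win back some of the treated mannan's signal, though I expect a deficit to remain. I need fresh titrations of both at 5, 30 and 100 mM, each held constant throughout the assay. I will compute treated over untreated concentration at equal blank-corrected signal, below saturation. She gets the full series, with the plateau value marked as the loss calcium cannot reverse. If the ratio is still falling, I will add levels first.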